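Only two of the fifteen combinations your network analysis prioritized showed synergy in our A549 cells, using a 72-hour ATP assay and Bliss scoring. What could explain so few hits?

Two of fifteen is a plausible yield, because synergy is uncommon and network proximity predicts it only weakly. Three things could also hide hits, likeliest first:

- Doses may be too high, leaving no room to exceed the Bliss expectation. If single agents approach complete inhibition, use a 6 by 6 matrix spanning roughly IC10 to IC60.
- Targets may be irrelevant in A549, which carries KRAS, STK11 and KEAP1 mutations. Check DepMap expression and dependencies, then try a second line.
- ATP at 72 hours can miss slow effects or plateau at confluence. Check control density and count cells at five days.

Inspect your existing data for local synergy hidden by averaging, then confirm both hits in three independent runs. If the others stay negative, pursue those two.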